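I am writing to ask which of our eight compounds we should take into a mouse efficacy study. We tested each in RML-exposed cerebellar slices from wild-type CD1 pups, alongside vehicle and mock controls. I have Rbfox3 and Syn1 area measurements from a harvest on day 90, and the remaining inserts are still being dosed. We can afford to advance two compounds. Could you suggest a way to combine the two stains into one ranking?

Hold off on ranking, because day 90 differences probably reflect noise or effects unrelated to protection. Such slices progress much as live mice do: prion load peaks and levels off around day 77, while detectable degeneration waits until about day 140. Keep dosing, since sound cultures survive 24 weeks, and harvest on days 140 and 168. That timing is thinly supported, so first verify that infected vehicle slices have lost signal against age-matched mocks. Then, for each day 168 stain, calculate (treated − vehicle)/(mock − vehicle) and rank by the average of the two fractions.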